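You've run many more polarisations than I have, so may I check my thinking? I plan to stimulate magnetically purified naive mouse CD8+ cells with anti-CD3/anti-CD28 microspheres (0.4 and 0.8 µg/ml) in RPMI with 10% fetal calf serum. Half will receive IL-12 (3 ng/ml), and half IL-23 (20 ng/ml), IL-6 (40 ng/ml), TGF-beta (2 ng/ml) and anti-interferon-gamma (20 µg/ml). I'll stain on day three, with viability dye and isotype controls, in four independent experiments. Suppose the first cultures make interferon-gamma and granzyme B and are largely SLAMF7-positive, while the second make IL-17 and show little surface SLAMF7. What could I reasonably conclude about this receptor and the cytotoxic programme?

Your two cultures share their starting cells, stimulus and serum, so the useful question is what else the cytokines change besides differentiation. One candidate is activation itself. TGF-beta restrains CD8 cells, and poorly activated cells might simply fail to induce SLAMF7. To explain a largely positive culture beside a nearly negative one, though, most of the second culture would have to be barely activated. That is unlikely with CD3/CD28 stimulation plus IL-6, and naive cells do not make IL-17 without being activated and differentiating. You can confirm it in the same data by checking that SLAMF7 stays low on the blasts and the IL-17-positive cells.

I also considered whether staining background really cancels between the arms, since the cells may differ in size, autofluorescence and survival. Those differences could move a marginal gate, but with dead cells excluded and isotype controls for each condition, they should be far too small to produce this contrast. Any restimulation and secretion block for cytokine staining would be common to both arms, and a few hours of that is unlikely to erase an established surface protein from just one.

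You could reasonably conclude that surface SLAMF7 depends on the polarising conditions and is not an inevitable consequence of CD8 activation. At day three, it accompanies the interferon-gamma-positive, granzyme B-positive Tc1 phenotype and is low under Tc17 conditions. If granzyme B is also low in the Tc17 cells, as I would expect, it is fair to say that SLAMF7 tracks the cytotoxic programme in this system, and co-staining will show how well that holds cell by cell. The comparison does not identify whether IL-12 or interferon-gamma induces the receptor or the Tc17 cytokines repress it, nor does it show that SLAMF7 contributes to killing. That last claim would need deletion or blockade with a killing assay, but your plan is sound for establishing the association.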